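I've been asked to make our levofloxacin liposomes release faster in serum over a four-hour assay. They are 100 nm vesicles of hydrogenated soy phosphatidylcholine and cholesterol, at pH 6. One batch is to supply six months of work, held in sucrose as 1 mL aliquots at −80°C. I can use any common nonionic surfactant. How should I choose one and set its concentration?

I would naturally tune the liquid, but what we'll use has been frozen and thawed. An additive that behaves well before freezing can fail afterwards, even with a protectant present, and the cargo itself can change state. Tuning beforehand might therefore give me six months' supply of clumped vesicles, or of slower release than I promised.

My grounds come from ciprofloxacin in these lipids. There, polysorbate 80 agglomerates the lipid on freezing despite sucrose, while polysorbate 20 and Brij 30 don't, and nobody knows why. Even those two mainly add a burst, because the drug still inside crystallises and leaves at roughly half the unfrozen rate. Levofloxacin may not crystallise, so for my batch both problems are only suspicions.

I'll test-freeze polysorbate 20 at 0.05%, 0.1% and 0.2%, with about 4:1 sucrose to lipid by weight, beside unfrozen and surfactant-free frozen controls. Anything with deposits or growing turbidity within thirty minutes of thawing is out. For the rest, I'll measure free drug at time zero and follow the encapsulated remainder separately. If only the burst rises, I'll propose adding surfactant to unfrozen liposomes instead.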